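When you find something in a sample, how do you know it was part of it? Grow marine algae with selenite, rinse them in saline and extract them, and you will overestimate the selenite inside. Some was sitting on the surface, where the rinse failed to shift it.

Or grind up a tsetse fly and test it for trypanosome DNA. A positive may mean infection, or just parasites swallowed with a recent meal, whose DNA lingers in the abdomen. In both cases, making the extract erases the distinction between belonging and being carried along.

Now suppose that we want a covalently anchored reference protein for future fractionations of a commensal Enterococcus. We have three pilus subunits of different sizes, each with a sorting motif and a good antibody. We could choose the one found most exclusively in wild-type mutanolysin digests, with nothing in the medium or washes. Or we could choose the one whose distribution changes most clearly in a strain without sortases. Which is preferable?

Digesting a wall erases that distinction too. Unbonded protein that survives washing is our surface selenite, our swallowed parasite. The first rule might select the stickiest subunit, and every later experiment would inherit a false standard. And while we can cut off a fly's abdomen, neither of our washes is sure to remove the passenger.

So choose the second rule. A subunit can avoid the medium, withstand SDS and LiCl, and come out with mutanolysin when there is no sortase to anchor it. All you have shown is tight association. Run both strains at equal cell equivalents, including medium, 0.5% SDS and 1 M LiCl fractions. Pick a subunit that shifts into those fractions in the mutant, and label its anchoring sortase-dependent.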